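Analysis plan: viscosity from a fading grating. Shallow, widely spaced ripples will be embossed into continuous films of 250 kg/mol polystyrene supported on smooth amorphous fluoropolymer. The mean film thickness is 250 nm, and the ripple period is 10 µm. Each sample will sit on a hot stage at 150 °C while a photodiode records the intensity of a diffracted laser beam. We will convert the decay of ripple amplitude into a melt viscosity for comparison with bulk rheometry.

We will include wall slip, which can dominate even this slow flow. Above about 100 kg/mol, polystyrene levelling on this coating has a slip length b of 300–350 nm, a scale set by monomer size times monomers per entanglement. Only short chains have values of tens of nanometres.

Decay accelerates by F ≈ 1 + 3b/h₀, where h₀ is mean thickness. Here F ≈ 5, so we will multiply the no-slip viscosity by five. Because b comes from stepped films, we will verify F against identical gratings heated alongside on bare silicon.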